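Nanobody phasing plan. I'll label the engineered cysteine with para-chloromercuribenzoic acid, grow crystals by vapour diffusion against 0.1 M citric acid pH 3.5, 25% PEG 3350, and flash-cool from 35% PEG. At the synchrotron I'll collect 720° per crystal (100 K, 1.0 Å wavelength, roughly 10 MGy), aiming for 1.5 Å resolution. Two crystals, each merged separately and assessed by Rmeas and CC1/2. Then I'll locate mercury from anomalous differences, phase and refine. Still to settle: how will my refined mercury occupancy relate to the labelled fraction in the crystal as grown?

Refined occupancy averages over the exposure, so it matches the starting labelled fraction only if mercury stays in place. Here that is unlikely. At 1.0 Å, just above the mercury LIII edge in energy, mercury absorbs strongly, and Hg–S bonds are radiation sensitive even at 100 K. Substantial cleavage can occur within a few MGy, well before overall diffraction fades at roughly 20–30 MGy. Good Rmeas and CC1/2 values will not exclude it, and two equally dosed crystals can agree while sharing the same bias.

I'll split each dataset into successive complete blocks and compare mercury occupancies and anomalous peak heights, watching for correlation with B factors. Extrapolating to zero dose will estimate the starting occupancy, which I can check by mass spectrometry of dissolved, unexposed crystals. I'll also collect an attenuated first sweep, below roughly 1 MGy, and try phasing from early data, since later frames may dilute the anomalous signal.

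Occupancy refined against all 720° should underestimate the labelled fraction as grown, possibly by a large margin.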